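A mouse geneticist would naturally assume that waiting longer after inducing a deletion gives a cleaner knockout. Yet I read that sperm precursors can lose an essential protein within days and then die. Later samples are dominated by cells that escaped deletion, so the knockout looks weak.

My other reading concerned interferon staining in monkey blood cells. Only protein trapped by a secretion blocker is visible, and sooty mangabey cells respond so briefly that late blocking misses much of it. In both cases, the evidence leaves while the experimenter waits.

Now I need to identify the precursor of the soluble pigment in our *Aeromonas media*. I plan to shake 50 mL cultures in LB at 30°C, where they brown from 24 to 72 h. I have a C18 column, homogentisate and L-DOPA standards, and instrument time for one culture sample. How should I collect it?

I too am after something temporary. A precursor, like those deficient cells or that interferon, can be measured only until it is removed. Darkening would tempt me to wait, but homogentisate is probably oxidizing and feeding the polymer. A dark sample could lack it, still contain L-DOPA, and send me towards the wrong pathway.

The parallels don't tell me the hour, and simply going as early as possible would fail. In this system, homogentisate is highest at first colour, around 24 h, and very low 12 h on either side.

So I will watch the flask and collect at the first visible browning. I'll spin at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL of supernatant, spin again, and store it at −20°C until my slot.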